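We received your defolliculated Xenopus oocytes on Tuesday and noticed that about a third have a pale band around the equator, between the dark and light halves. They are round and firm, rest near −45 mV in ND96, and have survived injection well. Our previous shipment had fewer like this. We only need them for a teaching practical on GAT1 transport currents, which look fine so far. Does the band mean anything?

The pale band is normal. An unpigmented equatorial band is characteristic of stage VI oocytes, the fully grown stage, whereas at stage V the dark and light halves meet more directly. The proportions vary between frogs and with sorting, so this shipment most likely just contains more stage VI cells.

Both stages are well suited to GAT1 expression. Firm, round cells that rest near −45 mV and survive injection are healthy, so use banded and unbanded ones together without changing your protocol.

Until the practical, keep them at 16 to 18 °C, change the medium daily, and remove any that become soft, leaky or badly mottled. It's worth pointing out the band to the students so they don't discard perfectly good cells.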